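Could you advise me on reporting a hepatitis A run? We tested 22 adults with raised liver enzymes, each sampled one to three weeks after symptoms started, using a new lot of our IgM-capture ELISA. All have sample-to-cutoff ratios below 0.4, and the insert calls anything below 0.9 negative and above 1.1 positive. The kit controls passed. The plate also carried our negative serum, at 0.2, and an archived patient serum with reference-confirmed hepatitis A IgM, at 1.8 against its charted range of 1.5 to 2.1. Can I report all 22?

Yes, you can report them as negative.

A plate of negatives from a new lot needs more work when its only positive signals come from kit controls that might be surrogates. Biotinylated IgM, for example, attaches to the capture antibody and binds streptavidin-enzyme without help from the antigen or detection antibody. Either reagent can then fail while the controls pass.

Your archived serum settles that question. It contains real hepatitis A IgM, so its signal depends on the same reagents that your patients' signals would. It read positive on this plate and within its established range. It is also fairly weak, so a substantial loss of sensitivity should have pulled it down.

Proceed with your normal release:

1. Match the sample identifiers to the plate map, and record that the run met the insert's validity criteria.

2. Enter the archived serum's optical density and its ratio of 1.8 on your chart, with the date and lot number. Record the negative serum as well, and file both with your usual lot acceptance records.

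3. Apply the insert's thresholds as written. All 22 ratios are well below 0.9, so none needs repeating as equivocal.

4. Report each result as "hepatitis A IgM not detected," with the collection date.

5. Return the results to the clinicians so they can pursue other causes of the raised enzymes. Hepatitis A IgM is normally detectable by the time you sampled, although they can request further testing if they strongly suspect it in a particular patient.

There is no reason to hold this plate, investigate the composition of the kit controls, or send the batch elsewhere. The run has already shown that it can detect the antibody you were looking for.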